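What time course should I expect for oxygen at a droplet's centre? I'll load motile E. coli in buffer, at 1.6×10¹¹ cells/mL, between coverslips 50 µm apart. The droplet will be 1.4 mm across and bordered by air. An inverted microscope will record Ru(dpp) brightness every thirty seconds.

Best answer: You're following one signal in a sample whose other optical properties can change, and such changes get misread as the quantity of interest. In protein work, overlapping emission, probably from ionized tyrosine, likewise makes tryptophan seem more exposed than it is.

Your interference comes from sinking bacteria. Oxygen will penetrate only about 200 µm, so central cells will lose motility and blanket the bottom glass. That darkens the dye just as oxygen does. Expect rapid depletion, then a spurious rebound.

Don't convert those central pixels, even with well-mixed standards at the same density. Add bright-field exposures, verify that the dense core is immotile, and redraw its outline in every frame. Log the centre as inferred anoxic while the core covers it, and reserve numerical oxygen values for the motile shell.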